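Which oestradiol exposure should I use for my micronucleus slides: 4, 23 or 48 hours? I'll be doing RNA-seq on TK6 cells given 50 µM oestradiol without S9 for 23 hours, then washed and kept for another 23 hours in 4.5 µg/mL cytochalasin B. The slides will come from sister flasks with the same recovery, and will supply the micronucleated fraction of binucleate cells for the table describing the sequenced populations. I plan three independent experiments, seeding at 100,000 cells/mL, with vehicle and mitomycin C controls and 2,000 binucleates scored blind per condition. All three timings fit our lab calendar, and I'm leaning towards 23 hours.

The number from these slides will sit in a table describing the sequenced cells, so it has to come from cells with the same history. Those cells get 23 hours of oestradiol, a wash and 23 hours in cytochalasin B.

Could another exposure describe them better? Four hours would catch only part of an asynchronous culture in mitosis, where oestradiol's effects on the spindle matter, and might understate the damage. Forty-eight hours would span more divisions and could give more micronuclei, or fewer if damaged cells arrest or die. Either could be useful in a general genotoxicity assessment, but both would characterise a population you aren't sequencing.

Is there a hidden mismatch between the flasks? Cytochalasin B would be the obvious candidate, since blocking cytokinesis changes both the cells and their transcripts. Here it is present in the RNA-seq cultures too, with the same recovery, and the vehicle controls share it. The absence of S9 limits what you can say about metabolites, but it does not affect the correspondence between sister flasks.

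Will there be enough cells to score? TK6 cells double in roughly 12 to 16 hours, so the recovery gives cycling cells time to become binucleate, even with some delay. Starting at 100,000 per mL, with cell number largely ceasing to rise once cytokinesis is blocked, makes overgrowth unlikely. Oestradiol at 50 µM may reduce the binucleate yield, but that would be a real property of the sequenced population, and changing the exposure would misrepresent it.

The RNA will also come from mononucleate and multinucleate cells, whereas the score covers only binucleates. Since you already define the entry as the micronucleated fraction of binucleate cells, it claims no more than it measures. Mitomycin C shows that the assay can detect induction, and blind scoring of 2,000 binucleates across each of three independent experiments is reasonable for a descriptive estimate.

Use 23 hours, with the rest of the design as planned.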